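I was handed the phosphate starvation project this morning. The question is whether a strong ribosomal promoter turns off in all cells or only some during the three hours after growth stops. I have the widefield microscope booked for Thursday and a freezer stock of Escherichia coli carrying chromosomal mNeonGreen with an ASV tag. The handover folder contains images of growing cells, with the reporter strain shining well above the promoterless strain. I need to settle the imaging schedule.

Does the tag need changing? I would worry in Streptococcus pyogenes, where ASV makes single-copy mNeonGreen nearly invisible by widefield and the milder LDD ending is better for following shutdown over hours. But this is E. coli, where ASV is a standard choice, and the folder shows that I have plenty of starting signal. I will keep the strain. I will image during growth, at arrest and hourly afterward with fixed settings, subtract background, and include the usual translation-blocked sample to show how quickly cells fade when synthesis has stopped.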